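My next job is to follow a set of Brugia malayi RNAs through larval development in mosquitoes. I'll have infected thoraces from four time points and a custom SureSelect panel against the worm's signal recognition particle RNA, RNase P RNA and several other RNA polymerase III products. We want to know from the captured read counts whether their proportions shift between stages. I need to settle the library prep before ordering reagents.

I'll build the libraries from total RNA, with random priming, in the ordinary way. The target list settles that, since these polymerase III products lack poly(A) tails in their mature form.

This worm and host do bring a problem to mind. When the goal is B. malayi messenger RNA, capture from total RNA lets plenty of rRNA through, and it takes something like two to six times as much sequencing as selecting poly(A) RNA beforehand. Experience differs from lab to lab, so for that job I'd plan on selection and check it with a small pilot.

Here, oligo(dT) beads would leave my targets in the liquid I throw away. A library with less rRNA would be useless if it had also lost the molecules I'm meant to count.

I'll align to the mosquito and worm genomes together, keeping multimappers so repeated loci aren't hidden, and subsample the reads to see that detection plateaus. The order will be for total RNA library reagents for all four time points.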